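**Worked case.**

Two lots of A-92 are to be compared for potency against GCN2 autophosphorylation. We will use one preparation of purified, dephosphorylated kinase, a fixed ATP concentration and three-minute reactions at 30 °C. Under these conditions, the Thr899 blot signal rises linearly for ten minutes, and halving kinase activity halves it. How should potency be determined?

Apparent potency can shift with ATP, but both lots face the same concentration. A subtler issue is that inhibition would be inferred from a mark that a little surviving enzyme might fill completely. In stressed cells, Thr899 can persist after A-92 has blocked eIF2α phosphorylation, possibly for that reason. Reports conflict, so cellular titrations need their own check.

Such masking requires a signal sitting at its ceiling. This reaction is stopped while the signal is still climbing steadily, and a twofold loss of activity gives a twofold loss of signal. The band therefore measures what is wanted.

Titrate against Thr899 in the ordinary way. Run replicate dilution series of both lots side by side, with vehicle and no-ATP controls. Subtract background, normalise to vehicle, fit the curves and compare the concentrations giving half-maximal inhibition.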